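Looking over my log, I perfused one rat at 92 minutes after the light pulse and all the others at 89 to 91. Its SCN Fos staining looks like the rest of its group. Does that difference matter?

No, it doesn't matter, so keep the rat in its group. Fos protein in the SCN has a broad peak around one to two hours after a light pulse, and an extra minute or two is negligible beside normal variation between animals. Analyze it with the others and report that rats were perfused 89 to 92 minutes after the pulse.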